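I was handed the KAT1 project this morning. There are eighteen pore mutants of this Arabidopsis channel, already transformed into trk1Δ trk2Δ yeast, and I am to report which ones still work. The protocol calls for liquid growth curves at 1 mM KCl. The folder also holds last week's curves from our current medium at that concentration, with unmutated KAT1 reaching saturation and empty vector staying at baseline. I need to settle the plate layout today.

My first question is whether a working channel can grow these cells on 1 mM. With hERG I would doubt it. That channel opens on depolarisation, is probably mostly shut in yeast, and needs roughly 5–10 mM. I would have to titrate it and select just under the host's own growth threshold, or everything would look dead.

KAT1 is an inward rectifier that opens on hyperpolarisation, which suits the yeast membrane. More to the point, last week's curves show the separation I need, in our medium and at the intended concentration. Adding potassium would only bring the empty vector closer to growing. I will stay at 1 mM.

I will pregrow with 100 mM KCl, wash well, and start the wells at OD 0.05. Each mutant gets selective wells and 100 mM wells, the latter to reveal sick cultures. I will compare slopes of ln(blank-corrected OD) against time with both controls. Rescue conditions do not always carry over between labs, so I will check those controls on every plate before scoring.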